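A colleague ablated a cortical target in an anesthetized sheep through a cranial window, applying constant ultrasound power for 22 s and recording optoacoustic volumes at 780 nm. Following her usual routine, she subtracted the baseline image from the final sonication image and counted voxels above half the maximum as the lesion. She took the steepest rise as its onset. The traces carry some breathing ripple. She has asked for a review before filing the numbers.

Both numbers need redoing, since both assume that coagulation adds signal. In brain at this wavelength, the core can peak and decline under continued heating, probably because increased scattering deprives it of light. Her mask may therefore select warm margins and exclude the center.

She should express each voxel as fractional change from its baseline median, rejecting those that sink immediately but preserving those that rise first. She should then average over 0.5 mm ellipsoidal shells shaped like the focus. The central shell's downturn marks probable onset.

Breathing can spoil an exponential heating fit, so she should flag shells that rise and then fall faster than 5% of baseline per second before switch-off. The outermost flagged shell's inner and outer radii give the range V = (4/3)πhr³, where h is the axial-to-lateral focal width ratio.

That slope cutoff is thinly supported, and laboratories have not consistently found the same response. Before filing, she should confirm that unsonicated cortex stays flat and compare her boundary with histology.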